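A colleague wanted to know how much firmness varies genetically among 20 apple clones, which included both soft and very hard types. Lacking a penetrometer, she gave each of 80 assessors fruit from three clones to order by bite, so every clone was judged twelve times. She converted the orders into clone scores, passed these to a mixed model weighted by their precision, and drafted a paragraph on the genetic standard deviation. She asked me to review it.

Very hard and soft apples are in the same panel, with only twelve judgments each. Assessors will hardly ever reverse such clones, and reversals are the only evidence a ranking gives about distance. The extreme clones therefore get enormous variances and almost no weight. Her genetic SD probably reflects mainly the middling clones and is too low, although the order may be sound.

I would ask for three things. First, list the clones always placed first or last, which have no finite score, and plot quasi-variances against means from a Thurstonian fit with residual variance one. A gentle U is normal, but steeply rising ends are a warning, even if the software converged.

Second, simulate her design, including genetic SDs well above her estimate. Convert the values to ranks, repeat both stages, and record bias and failed fits.

Third, keep every clone and either collect more judgments or publish just the order. About 30 per clone generally suffice when genetic SD is under twice residual SD; beyond that, over 100 may be needed. Those guides come from simulated variety trials, so her own simulation matters.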